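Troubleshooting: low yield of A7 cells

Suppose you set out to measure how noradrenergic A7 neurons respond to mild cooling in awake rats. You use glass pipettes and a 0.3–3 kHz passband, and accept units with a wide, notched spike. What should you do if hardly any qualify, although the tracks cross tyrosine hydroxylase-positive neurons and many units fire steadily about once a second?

Start with the acceptance rule. Most putative noradrenergic cells in rat A7 have no notch. Falling back on width alone mixes them with ordinary cells, because the durations overlap. Their troughs, however, lag out of proportion to the first phase.

To recover them, reopen all units, including the rejects, and average each one's identically filtered spikes with the peak pointing up. Measure from onset to the baseline crossing after the peak (D2) and to the next trough (D3). Ordinary units should give D3/D2 near 1.5. If yours don't, review the cursor positions and filter before continuing.

Flag ratios above about 1.7. Since that figure is provisional, plot your ratios with the cooling responses concealed and try cutting at the gap. Check that this isolates the steady, slow units in the stained area better than D3 does, and keep D3 if it does as well. Without a gap in either, use histology and firing.

Some other neurons also have late troughs, so accept a flagged unit as putative noradrenergic only when it lies among tyrosine hydroxylase-positive cells.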